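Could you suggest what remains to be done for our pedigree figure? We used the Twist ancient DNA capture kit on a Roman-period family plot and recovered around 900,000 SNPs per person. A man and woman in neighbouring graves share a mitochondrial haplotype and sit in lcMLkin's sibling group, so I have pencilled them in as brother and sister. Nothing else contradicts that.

Look at where their chromosomes match before fixing their generation, and repeat this for every first-degree pair. lcMLkin's sibling group can contain a mother and son even with abundant SNPs and no pedigree conflict. Use GLIMPSE and then ancIBD to see whether long segments cover practically all the autosomes or only the three quarters typical of siblings. Next, inspect smoothed pseudo-haploid mismatch relative to unrelated pairs. A constant 0.75 supports parenthood, while additional long stretches at 0.5 and 1 support siblings. Draw whichever both tests favour, or mark the link as unresolved.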